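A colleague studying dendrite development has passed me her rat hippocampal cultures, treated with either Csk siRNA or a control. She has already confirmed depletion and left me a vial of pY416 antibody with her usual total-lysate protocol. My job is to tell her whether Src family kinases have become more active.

Csk acts mainly at the plasma membrane, so unchanged internal kinase could hide the response in her lysates. I'll surface-biotinylate intact cells, quench, and lyse in Triton with phosphatase inhibitors, omitting SDS so that kinases remain bound to labeled proteins. Then I'll divide streptavidin pull-down pY416 by input pY416 and compare that ratio between paired cultures. Support comes only from mouse cortical neurons, so I'll inspect both signals separately here. If the input rises clearly too, ordinary lysates may be enough for her cells.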